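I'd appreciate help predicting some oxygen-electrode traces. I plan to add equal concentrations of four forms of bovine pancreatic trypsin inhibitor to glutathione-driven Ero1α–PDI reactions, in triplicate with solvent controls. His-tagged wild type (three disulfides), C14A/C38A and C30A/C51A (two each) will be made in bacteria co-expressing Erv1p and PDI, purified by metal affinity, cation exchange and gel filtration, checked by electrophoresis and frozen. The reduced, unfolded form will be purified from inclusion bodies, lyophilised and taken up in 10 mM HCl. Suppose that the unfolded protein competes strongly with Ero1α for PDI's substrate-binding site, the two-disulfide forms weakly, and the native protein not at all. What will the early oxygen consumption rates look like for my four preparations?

I start with what the electrode measures. Electrons pass from glutathione through PDI to Ero1α and then oxygen, so the slope reports how fast that relay turns over. The assay was built around purified enzymes and a small, soluble reductant in excess. It relies on additions staying dissolved, leaving the pH alone and contributing little to the electron supply. Do these proteins qualify?

The folded forms are small, soluble and stable. Reduced BPTI is less obvious, because it brings six thiols and is itself a PDI substrate. Could it speed things up? At an illustrative 50 μM it supplies 0.3 mM thiol, against the roughly 10 mM glutathione typically used. To reverse the result, PDI reduction would have to be strongly limiting. With excess glutathione, extra thiols should help little, while blocking Ero1α's access to PDI slows the step through which all those electrons must pass. Dilution into buffer just before measurement limits aggregation, and matched solvent controls cover the acid.

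Next I wonder whether the preparations have their intended folding states. Erv1p and PDI co-expression favours complete oxidation, and cation exchange and gel filtration should remove most misfolded material. Both mutants retain the stabilising 5–55 disulfide. Meanwhile, 10 mM HCl, at about pH 2, keeps the reduced form's thiols protonated and slow to oxidise. To upset the ranking, most of that stock would have to refold, or a folded stock would need substantial unfolded contamination. Neither seems likely, and an Ellman's assay would readily confirm the thiol content.

I therefore expect wild type to match its solvent control, both two-disulfide variants to consume oxygen slightly more slowly, and reduced BPTI to give clearly the shallowest trace. I can't rank the two mutants from this information. I would compare slopes just after any Ero1α activation lag, since the inhibition may ease as the reduced protein folds.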